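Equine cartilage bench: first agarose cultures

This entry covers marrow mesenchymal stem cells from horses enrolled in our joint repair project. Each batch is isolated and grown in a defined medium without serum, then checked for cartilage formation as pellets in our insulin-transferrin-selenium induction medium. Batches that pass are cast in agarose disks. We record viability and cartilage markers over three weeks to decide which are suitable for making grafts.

The natural first choice is to give the disks unmodified pellet medium. However, human marrow cells expanded without serum can die in agarose on that diet, while 5% SPE-IV expansion medium protects them and permits differentiation. The evidence is slim and does not cover horses, so verify the benefit as follows.

1. Make induction medium containing 5% of the batch's defined expansion medium. Use the complete product, because its protective component is unidentified.
2. Prepare versions with 0%, 2.5% and 10% too, because another species or product may need a different amount.
3. Cast 100 µL disks of 2% low-melting agarose at 9 million cells/mL from one suspension, so that only the feed differs.
4. Renew the medium daily for three days, then every two to four days. Supplement every change, because early withdrawal is not known to be safe.
5. Perform live/dead staining on undigested disks around day 10. Pellets and chondrocytes cannot stand in, because they can thrive where embedded stem cells die.
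6. Confirm cartilage markers at day 21 before choosing a dose, because survival alone does not demonstrate differentiation.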